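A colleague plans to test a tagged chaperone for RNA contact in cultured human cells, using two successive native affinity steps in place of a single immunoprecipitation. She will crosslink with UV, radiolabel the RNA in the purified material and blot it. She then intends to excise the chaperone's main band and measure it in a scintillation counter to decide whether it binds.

She should image the intact membrane and probe it for the tag before cutting. Label can reside entirely on a faint, slower form, although support stops at qualitative gels of one yeast protein. Each tagged species needs its own slice, extending just above it, compared with untagged and no-UV slices. Low counts cannot establish inactivity, since labeling efficiency varies. Any labeled minor form, especially a faster one, needs a cleavage check comparing direct denaturing lysis with timed lysate samples before she claims a subpopulation. With those changes, she should proceed.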